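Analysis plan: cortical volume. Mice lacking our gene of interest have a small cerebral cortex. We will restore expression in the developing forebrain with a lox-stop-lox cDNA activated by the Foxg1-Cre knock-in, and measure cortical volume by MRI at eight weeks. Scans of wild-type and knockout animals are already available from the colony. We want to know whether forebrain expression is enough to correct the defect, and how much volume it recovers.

The primary comparison will be between knockouts carrying Cre and the cDNA (R) and knockout littermates carrying Cre alone (D). This Cre allele replaces one copy of Foxg1, which the forebrain needs for growth, so we will treat it as a second mutation. If it shrinks the knockout cortex further, the cDNA could recover considerable volume and still leave the mice looking like ordinary knockouts.

We will scan D, R and wild types (W) under one protocol. Recovered volume will be the difference in means, R − D, with its 95% confidence interval. The fraction rescued will be (R − D)/(W − D). Partial recovery may include correction of the harm added by the Cre allele, so it will not establish repair of the original defect.

As breeding allows, we will add plain knockouts (M) to estimate the allele's effect as D − M, cDNA-only knockouts to detect leak, and Cre-carrying wild types. We will accept M as a baseline only if it agrees with D within a narrow interval. Any rescue will be checked with an independent forebrain driver.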